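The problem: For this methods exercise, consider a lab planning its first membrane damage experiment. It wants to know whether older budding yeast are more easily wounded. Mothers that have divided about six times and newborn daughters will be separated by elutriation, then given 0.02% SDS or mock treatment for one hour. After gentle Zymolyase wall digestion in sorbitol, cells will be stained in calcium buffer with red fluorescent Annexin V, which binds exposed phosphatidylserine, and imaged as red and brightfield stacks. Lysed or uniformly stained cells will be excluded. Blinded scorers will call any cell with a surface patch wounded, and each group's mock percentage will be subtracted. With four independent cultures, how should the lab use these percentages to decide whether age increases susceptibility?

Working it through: The straightforward analysis compares SDS-minus-mock percentages between ages, paired by culture. It assumes that a patch marks a new wound and that background patches leave both groups similar room to increase. Neither has been measured.

Elutriation and digestion could create patches, but the mocks share those steps, so modest handling damage is not a serious objection. Blinding deals with scorer expectation. A structural difference remains, however. As a matter of yeast biology, these mothers carry about six chitin-rich bud scars, while newborns have none. Zymolyase attacks glucan and leaves chitin, so membrane beside a scar could be strained during digestion, retain exposed phosphatidylserine from division, or trap the probe. Any of these could make an untreated mother positive.

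Subtraction appears to handle this, but a cell can only be scored positive once. If each scar had a one-in-four chance of staining, about 82% of mock mothers would be positive. Wounding half of all cells would then add nine percentage points in mothers, against about 48 in daughters starting at 5%. Identical susceptibility would look like strong protection by age, and four cultures would simply reproduce the error. Scar staining is only a risk, but it is plausible enough that equal backgrounds should not be presumed.

Exclusion could push in the same direction. If SDS-injured mothers burst more readily during digestion, the most susceptible cells vanish from the count, and mocks cannot correct that interaction.

The lab should therefore add a Calcofluor counterstain and score patches at and away from scars separately, beginning with mock cells. It should also tally lysed and uniformly stained cells against the starting count. The main comparison should use patches away from scars, calculated within each culture as the SDS percentage minus mock, divided by the percentage negative in mock. Scar-associated patches should be reported per scar, since they might be real weak points.

Greater susceptibility in mothers is supported if that corrected fraction is consistently higher and cell losses cannot explain it. The originally proposed percentages alone should not decide the question.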